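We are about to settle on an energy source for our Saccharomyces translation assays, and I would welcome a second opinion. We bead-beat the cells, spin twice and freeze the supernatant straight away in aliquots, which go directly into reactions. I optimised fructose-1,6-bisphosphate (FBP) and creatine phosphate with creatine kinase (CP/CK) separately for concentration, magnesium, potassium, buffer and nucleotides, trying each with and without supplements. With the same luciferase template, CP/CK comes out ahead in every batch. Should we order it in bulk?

Yes, go ahead with CP/CK. A poor showing by FBP deserves suspicion when the lysate has been gel-filtered or dialysed. Those treatments probably remove small molecules needed for glycolysis, which FBP relies on and CP/CK does not. In Pichia, leaving them out can reverse the order of the two sources.

Your supernatant, however, goes from the centrifuge to the freezer to the reaction, so its small molecules have never been separated out. There is no reason to remake it. You have also tuned each source on its own terms, kept the reporter constant and seen the same ordering across batches. FBP is not known to be superior in Saccharomyces, so you can take your result at face value.

Write your best CP/CK conditions into the protocol and size the order from your expected number of reactions, allowing for the kinase's shelf life. When the new lots arrive, run them beside your current reagents in one lysate, with your usual luciferase template and a no-template control. If they perform alike, start your assays.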